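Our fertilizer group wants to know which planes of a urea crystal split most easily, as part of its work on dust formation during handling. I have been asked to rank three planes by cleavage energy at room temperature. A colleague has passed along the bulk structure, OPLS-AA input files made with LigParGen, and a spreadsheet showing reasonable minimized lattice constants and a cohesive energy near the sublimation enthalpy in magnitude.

Ordinarily I would accept those two matches and start cutting slabs, but a model can pass both without holding a crystal together. With LigParGen urea, I should expect the lattice to give way to a dense amorphous solid within nanoseconds. That would leave me with no planes to rank. The server derives its own charges, so the reputation of tabulated OPLS-AA does not carry over. Their greater strength is the probable culprit, though that isn't established.

First I'll build a topology with tabulated charges and compare the oxygen, nitrogen and hydrogen values. Then I'll give each version at least 10 ns in a periodic bulk block, five cells along each edge, at 300 K and ambient pressure, letting the three lengths vary independently.

What matters most is what the molecules do. If they lose order and stop translating and rotating, the block is amorphous. If they stay ordered but the equivalent axes split persistently, it is distorted. I'll cut surfaces only with a model that keeps the experimental arrangement, and recompute the bulk reference energy from that run.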